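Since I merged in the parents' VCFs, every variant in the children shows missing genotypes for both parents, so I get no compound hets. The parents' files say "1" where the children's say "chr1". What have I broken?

Only the merge. It treated "1" and "chr1" as different chromosomes, so parents and children ended up on separate records.

First compare contig lengths in the headers, since different names can mean different builds. Chromosome 1 is 249,250,621 bases in GRCh37 and 248,956,422 in GRCh38. If they differ, realign the parents to the children's reference.

If they match, fix the parents' original files with bcftools annotate --rename-chrs map.txt, using lines like "1 chr1". Normalise everyone with bcftools norm -m -any -f ref.fa, then index and merge again.

Non-carrier parents will still show as missing, because ordinary single-sample VCFs omit reference calls. If your filter requires 0/0, joint-call the family from gVCFs or BAMs. Failing that, merge with --missing-to-ref and verify parental genotypes for each candidate.

A carrier parent can also end up as 0/0, especially beside repeats. If nothing convincing emerges, list pairs the affected children share and check parental reads for variants called in neither parent.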